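"The transgenes are silent" is the tempting verdict when plants carrying extra thiamin genes show normal transcript totals. Such plants can nevertheless be rich in thiamin. Their native genes probably turn down as the added ones work. A combined measurement can conceal what one contributor is doing.

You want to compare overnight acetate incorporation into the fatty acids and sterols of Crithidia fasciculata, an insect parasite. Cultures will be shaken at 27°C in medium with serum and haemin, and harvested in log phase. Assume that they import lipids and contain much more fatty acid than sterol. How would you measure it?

Look for a contribution that shares its readout with other sources, since they can drown or offset it.

| Plant | Crithidia |
|---|---|
| Transgene RNA | New fatty acid |
| Native RNA, which offsets | Old and imported fatty acid, which dilutes |
| "Silent" | "No synthesis" |

Suspect that percentage labelling will understate synthesis. In serum-grown procyclic trypanosomes, similar amounts of acetate enter both classes, but overnight 13C shows only in endogenous sterols, probably because the larger fatty acid pool dilutes it.

Estimate expected tracer carbon divided by pool carbon. If that approaches the scatter of unlabelled controls, use 14C, which lacks appreciable background. Start with 10 µCi of [1-14C]acetate and 4 mM acetate in 5 ml for 16 hours, then transesterify and count the chromatographically separated classes.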